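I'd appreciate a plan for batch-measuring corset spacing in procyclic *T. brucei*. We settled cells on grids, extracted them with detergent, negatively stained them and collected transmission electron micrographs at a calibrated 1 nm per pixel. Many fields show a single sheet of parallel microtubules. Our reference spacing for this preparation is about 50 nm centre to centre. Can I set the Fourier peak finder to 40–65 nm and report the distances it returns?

These images form when stain dries around microtubules on the grid, outlining them at the size they have in that preparation. Regular spacing then produces a pair of Fourier peaks perpendicular to the array.

A predicted window becomes risky when a specimen has been swollen in a gel, because structures can enlarge by different amounts. In U-ExM, this corset reaches about 300 nm, apparently sixfold, although gel, cell length and axonemes indicate about 4.7-fold. That calls for a broad search first. Your cells went directly onto grids, with no expansion, and your reference matches the preparation, so go ahead with 40–65 nm.

Crop flat, single-layer regions, avoiding tears and folds. Transform each crop and locate the peak between about 15 and 25 cycles/µm. Take its reciprocal, so that 20 cycles/µm gives 50 nm, and glance at a few overlays as you would with any script. Average within each cell, then summarise across cells. Report the values directly as centre-to-centre spacings in negatively stained cytoskeletons.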